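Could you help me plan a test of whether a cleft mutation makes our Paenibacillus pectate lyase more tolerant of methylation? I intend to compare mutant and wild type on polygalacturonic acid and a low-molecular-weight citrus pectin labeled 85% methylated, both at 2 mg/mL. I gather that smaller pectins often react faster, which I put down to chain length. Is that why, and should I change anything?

A quick comparison could mistake an altered size response for methylation tolerance, or miss a Km change near saturation. Smaller products do often react faster. Chain length is the best guess at why, though ester spacing remains a contender.

Measure your pectins, then test both enzymes on a large methylated pectin before and after sonication, verifying that methylation stays constant. Separate size from methylation by regression over about fifteen characterized pectins. Finally, run curves on large pectins near 0, 55 and 80% methylation. Credit the mutation only if the regression and relative Vmax/Km shift together.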